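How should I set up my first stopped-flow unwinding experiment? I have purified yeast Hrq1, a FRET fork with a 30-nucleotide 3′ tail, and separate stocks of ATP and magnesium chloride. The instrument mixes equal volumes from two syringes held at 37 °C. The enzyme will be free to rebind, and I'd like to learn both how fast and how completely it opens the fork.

With an enzyme, two substrates and only two syringes, something has to share. That makes the wait before the shot a pretreatment, and a pretreatment can change an enzyme's output even though it leaves no mark on the list of final concentrations.

Custom would have you pair Hrq1 with the fork and fire in ATP. You couldn't deduce it from first principles, but this protein does considerably better when it has been paired with ATP. On the same DNA, a plateau near 30% can become one near 70%, with the apparent rate roughly doubled. The gain in yield holds even for isolated monomer, and has no established explanation. Following custom alone, you would probably underestimate both of your quantities, and might spend weeks trying to suppress reannealing.

Load the instrument both ways. For one series, put 200 nM Hrq1 with 4 mM ATP, opposite 4 nM fork. For the other, put the enzyme with the fork, opposite the ATP. Include 10 mM magnesium in every syringe and allow five minutes each time. Both series then end up at 100 nM enzyme, 2 nM fork and 2 mM ATP. Estimate the ATP spent while waiting as basal kcat × syringe enzyme concentration × time. Then compare the fitted rates and total amplitudes of the two orders before deciding what limits unwinding.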